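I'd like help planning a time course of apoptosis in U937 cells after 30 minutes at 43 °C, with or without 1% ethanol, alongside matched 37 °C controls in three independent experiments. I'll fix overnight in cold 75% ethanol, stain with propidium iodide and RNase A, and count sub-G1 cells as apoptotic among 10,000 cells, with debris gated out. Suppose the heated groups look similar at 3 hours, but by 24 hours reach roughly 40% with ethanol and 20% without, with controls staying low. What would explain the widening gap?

Let's draw the steps between injury and a sub-G1 event. Heat damages proteins and membranes, the cell commits to apoptosis, caspases release a nuclease, and DNA is cut into pieces small enough to leak out after ethanol fixation. That takes hours and happens at different times in different cells. Two cultures can therefore look alike at 3 hours while holding very different numbers of doomed cells.

Could necrotic cells or fragments create our gap? Cells dying by primary necrosis generally keep most of their DNA at first and stay near the normal peaks. Apoptotic bodies can count one cell several times, but most are small and very dim, so the debris gate removes them. To explain the result, such events would have to make up about a fifth of everything counted, and selectively in the ethanol group. That is unlikely with a moderate heat dose in U937 cells, which readily undergo apoptosis. Fragments may shift the exact percentages, so we keep the same gate throughout and exclude events below roughly a tenth of the G1 signal.

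We should also consider the denominator, because faster regrowth of survivors without ethanol would dilute that group's dead cells. Producing a twofold gap this way would take more than one extra doubling within a day, which is implausible for recently heated cells. Ethanol toxicity alone is covered by our low 37 °C controls.

The likeliest explanation is that ethanol sensitises the cells to heat-induced apoptosis, and the difference becomes visible as DNA fragmentation catches up with the injury. If ethanol stays in the medium, it may act during recovery as well as during heating. We can sample at 3, 6, 12 and 24 hours, collecting all cells, and expect the curves to separate at the middle time points, with caspase activation preceding the sub-G1 rise if we measure it.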